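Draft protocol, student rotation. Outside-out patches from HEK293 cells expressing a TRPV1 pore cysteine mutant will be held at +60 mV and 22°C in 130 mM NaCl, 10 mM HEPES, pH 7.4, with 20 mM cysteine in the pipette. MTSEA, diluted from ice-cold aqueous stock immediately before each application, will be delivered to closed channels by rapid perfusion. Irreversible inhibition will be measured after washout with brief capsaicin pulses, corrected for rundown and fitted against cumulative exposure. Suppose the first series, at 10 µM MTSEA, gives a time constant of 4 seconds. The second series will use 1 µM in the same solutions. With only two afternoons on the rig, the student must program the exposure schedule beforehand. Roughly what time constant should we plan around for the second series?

A time constant of 4 seconds at 10 µM corresponds to a second-order rate constant of 25,000 per molar per second. If modification is pseudo-first-order, tenfold less MTSEA gives a tenfold longer time constant. That depends on the first value reflecting the reaction itself, and on the patch receiving the nominal concentration.

Rapid perfusion typically exchanges solution in tens of milliseconds or less, so it should not limit a 4 second process. MTSEA hydrolyses over minutes at this pH and temperature, but it is freshly diluted for each application, and the fraction lost does not depend on concentration. A patch cannot appreciably deplete a flowing stream. The 20 mM cysteine is in enormous excess, but it lies behind the membrane, where it scavenges MTSEA that crosses, and any escaping outward is swept away. Rundown matters more over longer recordings, but is already corrected, and measuring after washout excludes reversible block.

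What a single concentration cannot establish is that the chemical step limits the rate. If the cysteine became accessible only through a slow conformational change, dilution would slow modification less than tenfold, and a schedule with only late points could miss much of the decay. Nothing stated suggests this, and the early points of an ordinary 1 µM time course would reveal it without a separate experiment.

The student should plan around a time constant of about 40 seconds of cumulative exposure, with test pulses at roughly 0, 5, 10, 20, 40, 80, 120 and 200 seconds. Confidence in that as a planning value is high.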